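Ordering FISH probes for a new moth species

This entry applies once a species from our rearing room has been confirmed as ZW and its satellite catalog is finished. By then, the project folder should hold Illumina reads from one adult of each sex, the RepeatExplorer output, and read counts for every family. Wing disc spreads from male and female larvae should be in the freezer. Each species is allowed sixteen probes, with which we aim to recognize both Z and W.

1. Normalize counts to library size and calculate R = female/male abundance. Treat it cautiously, because a polymorphic autosomal cluster can produce the highest R and megabases of apparent excess.
2. Set aside at least eight probes to be chosen whatever their R. This step matters most, because autosomal copies conceal W enrichment and read counts cannot show position.
3. Fill those places first with families on relatives' sex chromosomes, then those sharing a supercluster with rDNA, especially if the sex pair carries a nucleolar organizer. Finish with highly and moderately abundant tandem families (moderate means roughly 0.1–0.25% of the genome). Include both, since the largest may just be dispersed.
4. Give the remaining places to families with R ≥ 2, no male reads or R < 0.75, working down by abundance in each direction. Retain female-biased families even below 0.02%, because they may mark only W.
5. Record arm, position, site number and intensity in several larvae per sex, because Z sites also vary. Let these slides decide, since the allocation is a judgment call and support for rare families is thin.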